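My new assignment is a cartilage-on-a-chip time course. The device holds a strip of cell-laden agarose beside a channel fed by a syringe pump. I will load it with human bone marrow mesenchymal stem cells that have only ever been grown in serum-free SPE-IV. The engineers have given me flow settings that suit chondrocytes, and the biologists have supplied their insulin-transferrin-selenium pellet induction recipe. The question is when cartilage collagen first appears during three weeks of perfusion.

Every syringe should contain induction medium with 5% SPE-IV, from start to finish. On a chip, these cells are still suspended in agarose, where the unsupplemented pellet formula can let them die although chondrocytes live. I could easily blame that on the pump. Retaining a little expansion medium should keep them viable and able to differentiate. Since the dose is provisional, especially under perfusion, I will run chips with and without it at identical flow and stain for live and dead cells in place after ten days.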